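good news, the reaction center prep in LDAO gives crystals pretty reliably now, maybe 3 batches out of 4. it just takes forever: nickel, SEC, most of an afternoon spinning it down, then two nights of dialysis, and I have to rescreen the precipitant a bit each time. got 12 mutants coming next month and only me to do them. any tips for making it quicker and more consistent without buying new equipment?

I'd replace the spinning and dialysis with a small anion exchange step. Concentrators can accumulate LDAO despite its small micelles, more so at higher starting concentrations, which probably explains both the long dialysis and the rescreening.

1. Dilute the SEC pool to low salt at pH 8 and bind it to 0.2 to 0.5 mL of Q or DEAE resin.
2. Wash with ten volumes containing your crystallization LDAO concentration, then step elute with about 0.3 to 0.4 M NaCl, collecting only the darkest drops.
3. Spin desalt into crystallization buffer and adjust to a fixed A800. Any final concentrating should be brief, with a 100 kDa cutoff, or 50 kDa polyethersulfone (PES) if color leaks through. Either may retain some LDAO, and devices with the same cutoff differ, so keep the model, membrane material and fold concentration fixed.

Try it on half a wild-type batch first, also testing whether you can skip SEC. Then run four mutants at a time on gravity columns, using one LDAO stock and one narrow precipitant grid, microseeded from wild-type crystals.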